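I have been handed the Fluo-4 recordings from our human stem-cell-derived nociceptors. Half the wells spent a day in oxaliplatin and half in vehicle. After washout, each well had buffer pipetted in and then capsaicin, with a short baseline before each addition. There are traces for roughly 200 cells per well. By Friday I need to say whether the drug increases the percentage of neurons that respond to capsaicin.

A quick count could make sensitized neurons look less responsive. Oxaliplatin can make cells fire at pipetting alone, which pushes a buffer-derived cutoff up among real capsaicin responses.

So I will first fix a ceiling, C, above the noise in pooled vehicle-well buffer responses and below clear capsaicin responses. With ΔF as peak minus preceding baseline, each well's cutoff will be its buffer mean + 3 SD or C, whichever is lower. Capsaicin responders must exceed that cutoff. Separately, I will report the percentage whose buffer ΔF exceeds C as mechanical sensitivity.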